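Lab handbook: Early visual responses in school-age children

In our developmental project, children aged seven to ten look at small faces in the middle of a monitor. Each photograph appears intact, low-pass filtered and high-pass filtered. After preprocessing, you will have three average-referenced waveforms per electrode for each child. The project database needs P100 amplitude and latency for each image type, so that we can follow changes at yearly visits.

1. **Start from PO7 and PO8 for all image types.** In adults, high-pass faces can produce a negativity at O1, Oz and O2 when the P100 is due. Including those channels can cancel part of one condition's response, even with Oz removed.
2. **Plot each image type's grand average at all five sites, and map the scalp around 100 ms.** Combining conditions can conceal a reversed deflection.
3. **Approve only sites with a positive peak for every type.** Adult findings are mixed and may not transfer to children, so O1 and O2 could qualify. Judge shape and sign, never effect size.
4. **Fix a shared window with margins around every peak.** Try 60 to 140 ms and extend it as needed. There is no agreed ordering of conditions by timing or size.
5. **Record the highest local maximum's voltage and time for each child, condition and electrode.** A simple maximum may be just an endpoint.
6. **Review the picks.** Each must precede that child's N170 at P7/P8. Flag absent peaks and check for reversal before interpreting them.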